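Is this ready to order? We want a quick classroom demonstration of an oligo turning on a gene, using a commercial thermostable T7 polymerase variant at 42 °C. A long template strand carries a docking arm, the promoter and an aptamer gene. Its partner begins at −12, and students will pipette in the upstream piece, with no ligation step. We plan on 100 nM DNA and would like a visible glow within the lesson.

Best answer. I would order a second design alongside it. Your students will be creating a protein recognition site that is continuous on one side and nicked on the other. In such a site, correct base pairing is not the whole story, because the enzyme may work well with one strand broken and poorly with the other. Weaker binding is a possible reason, though nobody should treat that as established.

Your upstream piece belongs to the non-template strand. If that slows this enzyme, the tubes could still be dim when the lesson ends, and you would probably blame the annealing or the pipetting.

The reason to suspect it is that ordinary T7 polymerase at 30 °C takes roughly twice as long to drive a response when the −12 nick is in the non-template strand. With a template nick, it runs close to the intact rate. You have changed both enzyme and temperature, so the ranking needs confirming.

For the second design, keep the non-template strand continuous, end the template at −12, and have the added oligo finish the template strand, at 100 nM or more. Run both at 42 °C with intact and activator-free controls, using the same aptamer and enzyme batch. Compare early slopes, since both could look equally bright by morning, and give the class the faster one.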